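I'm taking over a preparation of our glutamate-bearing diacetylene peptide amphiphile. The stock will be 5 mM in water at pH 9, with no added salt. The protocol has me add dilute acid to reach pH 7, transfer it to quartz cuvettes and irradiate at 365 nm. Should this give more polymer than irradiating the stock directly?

I'm removing charge to help molecules assemble, and a push like that can reduce the product if it carries the system past its optimum. With this amphiphile, acidifying towards a gel at pH 5 cuts polymerization, probably because the resulting packing suits the reaction less well.

That loss requires going beyond the favourable range, though, and my addition stops at pH 7. The molecule barely reacts at pH 9 and does best around neutrality, so this acid moves it towards its best condition.

I expect much more polymer, as the protocol intends. The sample should still pipette easily, since it can contain long fibres without gelling. I'll adjust to pH 7, irradiate the liquid, and record the usual 400 to 700 nm spectrum.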